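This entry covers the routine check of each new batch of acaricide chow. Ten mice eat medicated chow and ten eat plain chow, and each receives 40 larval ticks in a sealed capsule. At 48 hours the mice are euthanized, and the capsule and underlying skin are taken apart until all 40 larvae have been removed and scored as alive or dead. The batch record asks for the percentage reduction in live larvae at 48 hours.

Every larva is removed and examined at the very time the question concerns. Tick counts mislead when a fall in visible attachments is used to infer completed meals, because hidden feeders leave unnoticed and dead larvae stay in place. Here nothing is inferred from disappearance, so the ordinary comparison of live counts is correct.

1. Confirm that live and dead larvae sum to 40 for each mouse, which catches recording errors.
2. Use the same test of life in both groups, such as movement after a gentle touch, so that the scores are comparable.
3. Average the live counts per mouse to obtain C for controls and T for treated animals. The controls allow for deaths unrelated to the chow.
4. Calculate 100 × (C − T) / C, which is the reduction the record requests.
5. List each mouse's count and base uncertainty on mice, because larvae on one animal share a dose.
6. Enter the result as reduction in live larvae at 48 hours, so that readers know the endpoint. This check needs no further collection or rearing.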